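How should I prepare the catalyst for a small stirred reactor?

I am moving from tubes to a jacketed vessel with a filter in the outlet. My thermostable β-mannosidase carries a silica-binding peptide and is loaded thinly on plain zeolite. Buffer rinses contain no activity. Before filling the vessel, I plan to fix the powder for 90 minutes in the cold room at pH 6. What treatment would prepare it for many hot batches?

Use 10% final glutaraldehyde, made from two volumes of 25% stock and three of buffer. Plain zeolite has no amines, so the enzymes must be linked to each other. In a brief, cold treatment, the customary 0.5% can leave about half the activity removable. Your clean rinses prove little, because the peptide survives rinsing unaided. Challenge a sample with 1 M betaine at pH 6, beside an unfixed control, and assay both liquid and solid. Only the control should release enzyme. Evidence for this dose is narrow, so try lower ones too if powder allows.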